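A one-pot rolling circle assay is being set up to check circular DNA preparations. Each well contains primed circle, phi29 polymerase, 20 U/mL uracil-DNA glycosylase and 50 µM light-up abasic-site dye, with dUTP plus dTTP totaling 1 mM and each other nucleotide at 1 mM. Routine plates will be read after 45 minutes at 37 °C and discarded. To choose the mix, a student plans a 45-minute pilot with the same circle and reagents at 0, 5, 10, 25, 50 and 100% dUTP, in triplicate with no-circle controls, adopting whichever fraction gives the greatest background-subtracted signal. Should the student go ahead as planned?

The reader registers fluorescence from dye bound at abasic sites, and the student wants that to indicate amplifiable circle. For that to hold, phi29 must copy the circle, incorporate uracil, and leave a product from which the glycosylase removes bases for the dye to find. The dUTP fraction affects several of those steps, so more uracil need not mean more light.

Could excision stop the amplification? Uracil enters the growing strand, while the template being copied on every turn is the original circle. Abasic sites or breaks in the displaced tail leave that template intact. Excision close to the growing end might disturb some extension, but any resulting loss will appear in the pilot's signal.

What about high substitution slowing the polymerase, or crowding abasic sites until the dye binds poorly? Both are possible, and both would matter if fluorescence were being used to compare DNA yield between mixes. Here the aim is simply to find the mix that reports the circle most brightly. The series runs from no substitution to complete substitution with total nucleotide held constant, so it measures the net result of those competing effects.

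Could the brightest well be bright for the wrong reason? Free dye and reagent-derived synthesis are represented in the no-circle controls and subtracted. The 0% wells show how much signal arises without incorporated uracil, including dye binding to ordinary DNA. Triplicates will reveal whether neighboring fractions differ meaningfully, and if they do not, either will serve.

That leaves the step from pilot to routine use. Does winning at 45 minutes imply winning when it matters? A longer reaction could change the ranking, and fragile abasic DNA would be troublesome if the product were stored or used afterward. But routine plates use the same reagents, are read at the same 45 minutes, and are thrown away. The pilot directly measures the performance on which the choice depends.

The student should go ahead as planned and adopt the fraction with the greatest background-subtracted signal.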